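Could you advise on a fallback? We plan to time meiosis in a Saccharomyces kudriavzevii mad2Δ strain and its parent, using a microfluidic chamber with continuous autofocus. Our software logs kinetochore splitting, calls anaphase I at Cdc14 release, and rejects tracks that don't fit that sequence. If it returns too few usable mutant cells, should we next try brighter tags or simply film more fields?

Most people would blame focus drift, but your autofocus takes care of that. I would look at the rule that lets one signal decide a cell's status in a background where nobody has verified it. Signals often turn up outside their assigned category, and a filter then discards real cases. Blood tests for tumour cells do this when they reject everything bearing the white-cell marker CD45, which some tumour cells carry, probably picked up from white-cell vesicles.

Your software could likewise reject real meioses because the anaphase signal appears beforehand. More fields would only enlarge a biased sample. In S. cerevisiae, mad2Δ and mad1Δ often release Cdc14 before the kinetochores split, although mad3Δ keeps the normal order. Nobody knows why, and for your species it is only a suspicion.

First, open the rejected tracks and plot release time minus splitting time. Negative values would reveal the reversal, and those cells belong in your data. Next, build strains with Rec8-GFP and Mtw1-tdTomato. Have the software call anaphase at the sudden, lasting drop in bulk Rec8, calibrated against poleward separation in both genotypes. Finally, export reclustering-to-splitting and splitting-to-anaphase times separately, since in those S. cerevisiae mutants the first lengthens while the second shrinks.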